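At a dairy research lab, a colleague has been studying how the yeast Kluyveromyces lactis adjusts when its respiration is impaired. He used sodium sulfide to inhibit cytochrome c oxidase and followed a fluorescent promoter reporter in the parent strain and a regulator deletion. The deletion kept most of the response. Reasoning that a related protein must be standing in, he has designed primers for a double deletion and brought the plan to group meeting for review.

The double deletion is premature. Sulfide reacts with metal centres and oxidized protein thiols as well as inhibiting respiration, so it could activate the reporter independently. If it does, removing two regulators from the respiratory branch would still leave the signal standing.

He should first challenge both strains with antimycin A, myxothiazol and a nonchemical block such as oxygen deprivation, in a medium that requires respiration. He should measure the transcript over time, because fluorescent proteins generally need oxygen to mature. For each stimulus, the retained fraction is the mutant's treated-minus-untreated expression divided by the parent's, all in linear units. If only sulfide gives a high fraction, his regulator is probably a real relay.

The other essential control is sulfide treatment of a strain lacking cytochrome c oxidase, grown in a medium it tolerates. A rise above that strain's own baseline indicates another route.

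The precedent is cyanide in Candida albicans, and sulfide in this yeast may differ. If the stimuli agree and removing the target abolishes induction, testing for redundancy becomes reasonable.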